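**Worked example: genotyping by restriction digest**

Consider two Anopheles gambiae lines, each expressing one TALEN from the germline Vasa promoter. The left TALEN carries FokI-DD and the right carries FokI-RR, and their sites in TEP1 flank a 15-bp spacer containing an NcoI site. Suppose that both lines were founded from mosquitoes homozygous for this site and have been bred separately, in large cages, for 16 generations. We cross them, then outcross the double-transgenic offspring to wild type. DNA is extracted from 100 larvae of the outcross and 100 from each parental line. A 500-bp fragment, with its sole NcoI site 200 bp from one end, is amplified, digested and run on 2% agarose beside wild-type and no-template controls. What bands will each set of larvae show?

Each parental germline has contained one TALEN for 16 generations, so even weak cutting could accumulate resistant alleles. However, FokI must dimerize, DD and RR each disfavor self-pairing, and each line can occupy only one of the two adjacent sites. Producing one carrier per 100 larvae would require roughly 0.03% mutation per allele per generation, which is unlikely with both barriers present.

PCR buffer carried into the digest could slow NcoI and leave a false resistant band. Mimicking a heterozygote would require substantial failure, which the wild-type control would expose. PCR also creates mutant/wild-type heteroduplexes that resist digestion, but these only strengthen the uncut band in real carriers.

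Both parental sets should therefore show just 300- and 200-bp bands, like the wild-type control, and the no-template lane should be empty. Cutting occurs in the double-transgenic germline, so the outcross will contain some larvae with only 300- and 200-bp bands and others with 500-, 300- and 200-bp bands, having inherited one destroyed site and one wild-type allele. Their proportion depends on TALEN activity. Larvae with only the 500-bp band should be absent or uncommon, although TALENs deposited by a double-transgenic mother can also mutate the paternal allele.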